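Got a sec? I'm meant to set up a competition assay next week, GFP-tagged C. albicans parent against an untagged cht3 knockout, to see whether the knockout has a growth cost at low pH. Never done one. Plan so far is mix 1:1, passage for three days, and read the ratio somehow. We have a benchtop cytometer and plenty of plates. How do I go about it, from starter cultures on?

I'd read the ratio by cytometry, but check for clumping first. A cht3 knockout forms chains and clusters in broth such as YPD, even at stationary phase, so several cells count as one event and mimic a growth cost.

1. Grow three or four independent overnights per strain at 30°C. Include the untagged parent to compete against the GFP parent, which measures the tag's cost.
2. Prepare your medium at test and control pH, for example SC buffered with citrate-phosphate at pH 3 and 6. Stay at 30°C to limit hyphae, and check the spent medium's pH.
3. Run each strain alone to set gates and confirm that GFP separates cleanly at both pHs. Try a brief sonication and check by microscope, since it may not break the knockout's septal connections. If it gives mostly singles and budded pairs, use it for every sample. Otherwise, read the ratio by qPCR for strain-specific sequences.
4. Wash, mix 1:1 by OD, and measure the actual starting ratio. Inoculate 5 ml of each medium at OD600 0.05 and shake at 200 rpm.
5. Dilute 1:100 every 24 hours for three days, giving about 6.6 generations daily if cultures regain the same density.
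6. At each transfer, dilute a sample into PBS, sonicate and collect 20,000 to 50,000 events. Reading in PBS matters because acid dims GFP. Record the singlet fraction for each population, since gating out clumps preferentially discards the knockout.
7. Plot ln(knockout/parent) against generations for each replicate. The slope is the selection coefficient, negative for a cost. Subtract the slope from the tag control, then compare pHs. A steeper decline in acid indicates a cost specific to low pH.

If GFP separates poorly, plate about 200 colonies per plate in triplicate and score by fluorescence or replica plating for a distinguishing marker. Clumps bias plating too, so if they persist, use qPCR. Growth on nutrient-poor Winge agar at 30°C can give separate knockout cells, but keep your starters in broth, since clusters re-forming during passage would look like a falling ratio.

Acid itself reduces CHT3 expression and can make the parent chain, so pilot the sonication at both pHs this week. If you find a cost, confirm it with an add-back or independent knockout.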